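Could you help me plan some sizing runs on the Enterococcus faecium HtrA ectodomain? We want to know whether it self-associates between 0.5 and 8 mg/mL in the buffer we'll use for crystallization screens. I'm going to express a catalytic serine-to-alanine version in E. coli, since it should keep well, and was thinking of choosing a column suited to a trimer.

Make the wild type too, and choose a column that resolves monomers through hexamers. The active E. faecium ectodomain can be purified and elutes as a monomer, though it might associate at higher concentrations or in your buffer. Its pneumococcal counterpart is also monomeric, yet gives an additional hexamer peak without added substrate when the catalytic serine becomes alanine. Sizing only your mutant would conceal any similar discrepancy.

Confirm that the wild type is intact and active. Run both proteins on the same calibrated column in your crystallization buffer, with matched loads across your range. Reinject the peaks to test for interconversion, and use light scattering for unclear masses.

Is this sure to leave you with a usable mutant? No. Whether the E. faecium mutant shares the mismatch has yet to be determined, and the comparison only detects it. Stripping out any bound peptides and refolding is an unproven repair.

Use the mutant for assembly measurements wherever the profiles agree. If they diverge, take the resting state from the wild type.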